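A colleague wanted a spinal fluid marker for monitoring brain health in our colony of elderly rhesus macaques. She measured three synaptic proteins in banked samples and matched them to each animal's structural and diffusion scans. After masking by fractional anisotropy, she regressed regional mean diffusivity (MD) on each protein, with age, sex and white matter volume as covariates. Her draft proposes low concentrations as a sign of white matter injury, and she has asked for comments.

Water diffuses roughly four times faster in cerebrospinal fluid than in white matter, so even slight mixing within a voxel raises MD. Monkeys with expanded ventricles may have more such mixing as well as more dilute proteins. That could generate the draft's relationship despite its mask and covariates.

Before claiming injury, she should regress total ventricular volume on intracranial volume, save the standardized residual, and examine its relation to the concentrations and MD. She should then add it to every protein's model in every region, retaining the same animals. The revision needs the old and new slopes with confidence intervals, plus the attenuation, 1 − new/old. A further run should omit any animals with known cognitive deficits.

The three markers may earn different verdicts. A slope that barely moves is independent of ventricular size. One that largely vanishes remains entangled with enlargement, although adjustment can remove real degeneration too. Only sparse human evidence motivates this request, so her refit is the test of its relevance to macaques.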